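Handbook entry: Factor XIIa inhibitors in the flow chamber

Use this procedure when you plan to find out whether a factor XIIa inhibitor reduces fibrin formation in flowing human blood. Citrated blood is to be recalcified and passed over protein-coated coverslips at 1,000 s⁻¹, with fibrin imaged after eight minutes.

1. Coat two collagen I spots (2 µL, 50 µg/mL), adding 500 pM tissue factor (TF) downstream, because collagen alone yields little fibrin to inhibit.
2. Collect about three donors' blood with and without 40 µg/mL corn trypsin inhibitor. This factor XIIa blocker removes more fibrin, in absolute terms, on collagen/TF.
3. Confirm that this gap exceeds the scatter between duplicate runs, since not every lab sees it.
4. Unless step 3 disagrees, use collagen/TF as a primary test surface. Don't treat it as a negative control, because factor XIIa contributes there too.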